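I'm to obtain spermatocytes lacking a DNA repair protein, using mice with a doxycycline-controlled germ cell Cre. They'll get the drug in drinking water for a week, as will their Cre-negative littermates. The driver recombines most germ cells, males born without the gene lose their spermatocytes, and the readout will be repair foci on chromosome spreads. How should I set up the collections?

Doxycycline's own effects are the obvious worry, but the littermates drink it too, so those are controlled.

What bothers me more is that the treatment creates a state which may bring about its own disappearance. When affected material gets cleared, a later observation understates what happened. I remember that heart injury markers in dosed mice can peak and normalise before the animals look ill, probably because leakage stops and the blood clears them quickly.

My equivalent of the marker is the protein-negative spermatocyte. If those die and aren't replaced, I'll be spreading mostly cells that escaped deletion, and reporting normal repair. Spreads wouldn't even show me the missing numbers, since they give only proportions.

With tamoxifen-induced deletion, spermatocytes can lose a protein in days without dividing, and the negative fraction can crest and fall within a week of dosing. I can't assume that schedule for doxycycline, so I'll pilot the day of withdrawal and days 2, 4, 6 and 8. One testis will go for spreads, the other for protein staining and counts per tubule. If numbers are already down at withdrawal, I'll sample during dosing. I'll take the earliest day when most target cells are negative and counts still resemble the littermates'.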